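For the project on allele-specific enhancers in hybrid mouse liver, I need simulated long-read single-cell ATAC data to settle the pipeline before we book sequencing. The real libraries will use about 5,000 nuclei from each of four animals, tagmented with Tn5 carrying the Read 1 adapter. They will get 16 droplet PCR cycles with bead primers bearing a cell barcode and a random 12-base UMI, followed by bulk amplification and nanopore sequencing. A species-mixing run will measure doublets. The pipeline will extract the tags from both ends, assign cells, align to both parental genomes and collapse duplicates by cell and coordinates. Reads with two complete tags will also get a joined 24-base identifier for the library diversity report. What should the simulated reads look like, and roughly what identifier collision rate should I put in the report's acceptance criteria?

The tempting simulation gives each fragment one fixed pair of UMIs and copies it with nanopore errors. Before multiplying their possibilities, I need to know whether one UMI could be a copy of the other. With Read 1 on both sides, a strand can fold into a hairpin and might extend across its own tag. No argument would tell me how often matches arise. The sequencing evidence, which is still limited, suggests that roughly 80% of dual-tag reads tend to match, with self-copying the suspected cause.

Most joined identifiers therefore have only about 17 million possible values. I'll set the expected pairwise collision rate near 6 × 10⁻⁸, which means about 0.3% of molecules sharing an identifier in a cell with 50,000.

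My simulated reads will carry handle, barcode, UMI and adapter around a parental insert, reverse-complemented at the far end. Most pairs will match before nanopore errors and truncation are added, and the pipeline will retain them. Because repeated priming may give one fragment several UMIs, duplicates will still collapse by cell and coordinates. I'll reset the matching fraction from a histogram of real within-read UMI distances.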